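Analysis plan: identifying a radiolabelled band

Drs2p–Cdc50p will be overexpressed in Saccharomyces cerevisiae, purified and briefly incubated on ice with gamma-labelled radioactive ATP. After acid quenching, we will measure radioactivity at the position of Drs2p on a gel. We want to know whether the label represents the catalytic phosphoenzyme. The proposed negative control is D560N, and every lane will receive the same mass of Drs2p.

Choice of control. D560N will be used as proposed. In yeast overexpression, this mutant gives very little of either subunit, which makes it a poor control when ATPase rates are compared between equal volumes of eluate. E342Q is preferred for those assays. Here, however, the measurement is phosphoenzyme formation, and loading is by protein mass. The control must lack the aspartate that accepts the phosphate. E342Q keeps that residue and cannot serve this purpose.

Procedure and analysis.

1. We will quantify Drs2p in each preparation against standards on a stained gel and blot for Cdc50p. The Drs2p band will set the loading, because a total protein measurement also counts contaminants.

2. Equal amounts of wild-type and D560N Drs2p will be brought to the same volume, with matching detergent and lipid concentrations.

3. Both will be labelled with the same ATP mixture for the same time and then quenched in acid. Samples will be kept cold and separated on an acidic gel to preserve the labile aspartyl phosphate.

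4. We will measure radioactivity at the Drs2p position, subtract the local lane background and divide by the amount of Drs2p recovered, as judged from a stained duplicate lane.

5. The phosphoenzyme signal will be calculated as the normalised wild-type value minus the normalised D560N value. We will report this difference with its spread across replicate reactions.

Interpretation. Label that is present in wild type and absent from an equal amount of D560N depends on the catalytic aspartate. Any label remaining in D560N cannot be on that residue and will be treated as background. If wild type reproducibly exceeds the matched D560N control, we will assign the excess to the catalytic phosphoenzyme.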